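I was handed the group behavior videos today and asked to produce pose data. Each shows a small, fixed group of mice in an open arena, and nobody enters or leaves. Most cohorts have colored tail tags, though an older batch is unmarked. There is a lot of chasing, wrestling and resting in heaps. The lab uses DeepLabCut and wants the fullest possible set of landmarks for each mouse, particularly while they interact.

My first impulse is a multi-animal project, but the frames we care about are the ones it handles worst. It must assemble points into mice and follow them over time, and in a heap it drops points and swaps animals. I can't expect to label my way out of that.

Single-animal mode always outputs every named point. If the names carry identity, and the image shows who is who, I stand to recover more correct keypoints during contact. That is the decision that matters most.

1. I need visible identities. The tags will do. For the unmarked batch, I'll first run a multi-animal tracker with about six points per mouse, since two can fail. I'll fix its swaps, draw two points per mouse onto the video in individual colors, and use those videos for both training and prediction.
2. I'll create the project with `multianimal=False`.
3. I'll define a part for every mouse and landmark, such as `pink_snout` and `lime_snout`, with no skeleton links between mice.
4. I'll label everyone by marker in each frame, with plenty of wrestling and heaps, adding about 200 frames at a time until held-out accuracy flattens.
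5. For testing, I'll hand-label separate crowded and uncrowded scenes. A correct point needs the right mouse and landmark and must fall within my distance tolerance. I'll calculate correct points over all true points, and correct points over predicted points. The first decides, because the second overlooks omissions.
6. I'll tally misplaced points, wrong landmarks and wrong identities separately, as the first two may increase. I'll also flag jumps and odd body lengths.
7. Should a mouse turn out to be absent anywhere, I'll delete its predictions for that interval.

The evidence for this is thin, rests on DeepLabCut 2.2.3 and doesn't cover newer crowd-specific models. I'll compare both modes on my test scenes before processing everything.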